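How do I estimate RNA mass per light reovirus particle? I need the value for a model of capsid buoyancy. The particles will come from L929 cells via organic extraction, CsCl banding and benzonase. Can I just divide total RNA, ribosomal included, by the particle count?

That assumes everything is enclosed, but uninfected cells also leave host RNA at that gradient position. Prepare this mock identically from equal cell numbers. Digest equal volumes of dialysed band and mock with 1 U/µL benzonase for 1 h at 37 °C. Stop with EDTA, add a recovery spike at extraction, and run 18S RT-qPCR with an extraction blank and no-RT controls. If mock 18S far exceeds the blank and comes within two cycles of the band, background can explain much of the rRNA. Otherwise, enclosure still needs testing directly. Meanwhile, model your quotient as an upper bound.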